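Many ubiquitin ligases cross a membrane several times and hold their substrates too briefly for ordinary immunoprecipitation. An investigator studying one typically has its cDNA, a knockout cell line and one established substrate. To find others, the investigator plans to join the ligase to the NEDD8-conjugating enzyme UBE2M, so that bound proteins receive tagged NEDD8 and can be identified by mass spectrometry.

A hasty screen may report few substrates when the fusion simply cannot label them. Removing only the RING preserves native architecture, yet can leave an expressed, almost inactive protein. Short cytosolic fragments, such as the CUE domain of AMFR, can label even membrane-anchored targets.

Therefore, build three RING-free fusions: the smallest plausible cytosolic binding domain, that domain extended through its neighboring binding region, and the full RING deletion. Advance only those that both produce NEDD8 conjugates and modify the established substrate. Evidence beyond AMFR is thin, so let this pilot decide.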